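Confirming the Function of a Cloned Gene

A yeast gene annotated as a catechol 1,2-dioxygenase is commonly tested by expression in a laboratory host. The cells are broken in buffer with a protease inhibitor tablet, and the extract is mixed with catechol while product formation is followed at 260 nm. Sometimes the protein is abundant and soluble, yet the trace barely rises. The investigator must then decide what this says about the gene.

The customary response is to blame missing iron or faulty annotation, but both explanations assume that the buffer is harmless. Roche cOmplete protease inhibitor, even in its EDTA-free form, can eliminate nearly all activity. Sensitivity is established for only one yeast enzyme, so test each candidate directly. Divide freshly harvested cells and lyse them cold, with and without the cocktail. Assay immediately, since freezing or storage can also inactivate extracts. Then add cocktail to some untreated extract, matching the original dose and exposure. Activity that appears on omission and falls on addition demonstrates interference and a functional gene.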